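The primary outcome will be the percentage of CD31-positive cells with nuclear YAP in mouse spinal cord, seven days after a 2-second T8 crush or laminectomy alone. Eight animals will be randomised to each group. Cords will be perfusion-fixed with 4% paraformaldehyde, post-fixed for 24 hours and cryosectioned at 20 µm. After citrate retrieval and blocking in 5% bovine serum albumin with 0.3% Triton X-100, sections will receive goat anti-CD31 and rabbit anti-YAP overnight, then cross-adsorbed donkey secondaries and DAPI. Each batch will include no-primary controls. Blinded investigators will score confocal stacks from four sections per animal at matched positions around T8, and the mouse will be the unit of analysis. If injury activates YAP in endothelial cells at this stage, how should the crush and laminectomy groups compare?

Laminectomy matches the surgery, but only the crushed cord will be packed with inflammatory and scar-forming cells, so errors in identifying endothelium won't necessarily cancel between your groups. Some leukocytes and platelets carry CD31. However, platelets have no nuclei, and macrophages generally stain much more weakly than endothelium and lack its continuous tubular outline. To create a rise of 20 percentage points from a low baseline, such cells would have to make up roughly a fifth or more of those scored and nearly all have nuclear YAP. That is unlikely, especially as leukocytes generally express little YAP and would tend to dilute the percentage.

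A related risk is assigning a neighbouring nucleus to a vessel. Reactive astrocytes and perivascular fibroblasts can have nuclear YAP, and they crowd around vessels after injury. This could matter in flattened projections of 20 µm sections, but your confocal stacks let you check in individual planes that each nucleus lies within the CD31 outline. Scored that way, the remaining errors should be too few to produce a substantial difference. An ERG co-stain, using an antibody from a compatible host, would be optional confirmation.

Lesions also contain autofluorescent debris and leaked mouse IgG that sham cords lack. Your cross-adsorbed secondaries against goat and rabbit should largely ignore that IgG, and no-primary sections from injured cords will reveal either background. Cytoplasmic debris is also a poor mimic of signal that coincides with DAPI.

If injury activates endothelial YAP at day seven, the crush group should have a higher percentage of CD31-positive cells with nuclear YAP than the laminectomy group. Expect the difference to be clearest in and beside the lesion, where vessels are remodelling, and to fade with distance from T8. The laminectomy animals should show a lower, though probably not zero, baseline. Your design can reasonably detect that difference.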